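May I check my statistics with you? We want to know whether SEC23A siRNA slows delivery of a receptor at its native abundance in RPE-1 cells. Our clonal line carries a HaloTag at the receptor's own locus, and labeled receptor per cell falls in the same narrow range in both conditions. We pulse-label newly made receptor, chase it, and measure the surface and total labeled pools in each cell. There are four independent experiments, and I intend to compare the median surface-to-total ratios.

Your comparison suits these data. The time to worry about a single median is when cargo expression varies widely, as it does after transient transfection. Losing SEC23A then tends to affect heavily loaded cells most, probably because SEC23B suffices for the others, and the cells must be analyzed in expression classes to reveal the defect.

Your receptor comes from its own locus, and its amount barely differs among cells. There is therefore no heavily loaded minority for the median to conceal. Dividing that narrow range into classes would largely sort cells by measurement noise.

Subtract background, calculate surface over total for every healthy labeled cell, and take one median per condition in each experiment. Include cells with no surface signal. Divide the knockdown median by the control median to get R, and test the four log R values against zero. Give percentage inhibition as 100 × (1 − R), with a confidence interval.

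If the effect is small, report it as small for this receptor at native abundance, which is the question you asked.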